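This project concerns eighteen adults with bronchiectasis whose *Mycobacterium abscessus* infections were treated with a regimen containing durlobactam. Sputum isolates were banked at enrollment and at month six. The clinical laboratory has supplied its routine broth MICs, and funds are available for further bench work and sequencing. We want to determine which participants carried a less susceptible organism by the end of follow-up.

**Primary measurement.** All pairs will be tested by agar dilution, whatever their broth results. Resistance from PonA1 loss can lift the agar MIC more than sixteenfold while moving the broth MIC by one dilution or none. Additional broth replicates would not recover that signal.

**Assay.** Middlebrook 7H10 in 48-well plates will contain doubling durlobactam concentrations from 1 to 128 mg/L, with drug-free controls. Each pair and the type strain will be spotted together, using 15 µL at OD600 0.05, and read after five days at 37 °C. Temperature and haze scoring will be validated beforehand.

**Outcome.** The MIC is the lowest concentration without visible growth. Reduced susceptibility will mean a month-six to enrollment ratio of at least four, reproduced independently. Shifted pairs will be sequenced to establish relatedness and examine *ponA1*.

**Interpretation.** Stable broth values will never be used to classify a participant as unchanged. Our threshold is not a clinical breakpoint. Because the supporting evidence comes from one laboratory strain background, we will report both formats side by side.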